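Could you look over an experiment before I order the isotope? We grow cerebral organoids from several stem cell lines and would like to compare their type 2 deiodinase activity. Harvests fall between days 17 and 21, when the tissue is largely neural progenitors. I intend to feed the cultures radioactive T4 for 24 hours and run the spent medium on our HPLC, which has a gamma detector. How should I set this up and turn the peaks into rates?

Make the measurement in sonicated tissue, with unlabeled T3 present. Spent medium can look negative at this stage even when type 2 deiodinase (D2) is working. Progenitors might retain their T3, an explanation that remains unproven, and they also have type 3 deiodinase (D3), which degrades it. Extracting a whole sonicate reaction removes the need for export, while the unlabeled T3 shields the radioactive product from D3.

Treat these amounts as starting points for a pilot.

1. Fix one harvest day for all lines, because activity can rise severalfold within a week. Rinse several pools from each batch in cold PBS.
2. Clean up outer-ring-labeled ¹²⁵I-T4 on LH-20 on the assay day.
3. Sonicate the pools on ice in 0.1 M phosphate containing 1 mM EDTA and 0.25 M sucrose. Remove a sample for protein determination before adding dithiothreitol to 20 mM.
4. In 200 µL of that buffer, mix 50–100 µg protein, about 100,000 cpm tracer, 2 nM T4 and 10 nM unlabeled T3. Keep T4 identical across lines.
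5. Hold the tubes and tissue-free blanks at 37°C for 1–3 hours.
6. Stop with 400 µL cold methanol, spin, dilute the supernatant with 20 mM ammonium acetate, and inject.
7. Subtract the blank from the fraction of counts in T3, then double it to allow for label lost as iodide. Multiply by total pmol T4 and divide by mg protein and by hours. Average the pools within each batch.

Product should accumulate linearly, with less than 20% of T4 used and similar gains in labeled T3 and iodide. Raise the unlabeled T3 if you see T2 or reverse T3. Conversion by D2 should drop with 100 nM unlabeled T4 and mostly withstand 1 mM propylthiouracil.

The resulting rates compare the lines' enzyme capacity, which may differ from their hormone output in culture.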